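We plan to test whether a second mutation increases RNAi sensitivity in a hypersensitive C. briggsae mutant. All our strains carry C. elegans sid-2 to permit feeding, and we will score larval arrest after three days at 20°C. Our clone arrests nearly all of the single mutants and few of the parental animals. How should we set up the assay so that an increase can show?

You will have to weaken a treatment that looks complete in one background, yet hardly works in another. When an outcome requires passing a threshold, a full response tells you that everyone has passed it, but not by how much. If the margin is slim, a modest cut in dose removes almost the whole response.

Your parental strain's poor response hints that the mutant gets just enough knockdown to arrest. Serial halving could then leave both single and double mutants growing, and hide a real difference.

In C. elegans lin-35 mutants, replacing a third of a cel-1 RNAi culture with empty-vector bacteria can take arrest from nearly 100% to about 5%, probably for this reason. The evidence is thin, and for your species it is only a suspicion, so run a pilot.

Match the densities of your RNAi and vector cultures, and feed the single mutant mixtures containing 100%, 85%, 75%, 67% and 50% RNAi culture. Go lower only if arrest stays high at 50%. Take the strongest mixture giving roughly 5–20% arrest, since a low baseline is all you need to see a rise. Then compare the double with both singles on one batch of plates, with vector-only controls for each.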